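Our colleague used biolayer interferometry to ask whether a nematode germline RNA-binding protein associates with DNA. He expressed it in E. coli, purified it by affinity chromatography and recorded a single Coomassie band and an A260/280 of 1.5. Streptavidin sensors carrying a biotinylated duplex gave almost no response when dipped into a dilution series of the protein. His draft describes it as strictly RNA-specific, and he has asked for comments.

An A260/280 of 1.5 is far above the roughly 0.6 expected of pure protein and points to nucleic acid, which Coomassie does not reveal. Bacterial RNA can accompany such proteins even through boiling in SDS and gel purification. It probably occupies the surface that DNA would use, leaving little protein available to the sensor.

First identify the contaminant. Give three 500 ng samples buffer, DNase I (2 units), or RNase A (0.5 units) plus T1 (20 units). After 30 minutes at 37°C, see which bands vanish on stained 1% agarose.

The essential experiment is to test what removal does. Digest part of the stock with the least RNase that clears the RNA, and incubate an equally old part without enzyme, since the RNA may degrade during storage. Keep some unexposed protein for RNA-binding controls. Do not use DNase, which would strip the sensors.

Next, spin the digest and verify that the protein is in the supernatant. Remove the digestion products, then look for an RNA-free gel lane and a ratio of about 0.5–0.7. Without these checks, another flat trace means little. If RNA persists or the protein drops out, try anion exchange, or wash it on the column with 4–8 M urea and refold. Both can remove most RNA, although neither is established to restore DNA binding.

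Run matched dilution series of both portions on equally loaded sensors. Dip DNA sensors into buffer alone and into RNase at each carryover concentration, because RNase A can bind DNA itself. Also test both portions on sensors without DNA, since digestion may change background sticking.

Accept binding if the response grows with protein concentration and is absent from those controls. The evidence for masking comes from qualitative gels of very few proteins, so only his paired curves can show its size here. A recovered signal would demonstrate binding in vitro, leaving sequence specificity and cellular relevance open.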